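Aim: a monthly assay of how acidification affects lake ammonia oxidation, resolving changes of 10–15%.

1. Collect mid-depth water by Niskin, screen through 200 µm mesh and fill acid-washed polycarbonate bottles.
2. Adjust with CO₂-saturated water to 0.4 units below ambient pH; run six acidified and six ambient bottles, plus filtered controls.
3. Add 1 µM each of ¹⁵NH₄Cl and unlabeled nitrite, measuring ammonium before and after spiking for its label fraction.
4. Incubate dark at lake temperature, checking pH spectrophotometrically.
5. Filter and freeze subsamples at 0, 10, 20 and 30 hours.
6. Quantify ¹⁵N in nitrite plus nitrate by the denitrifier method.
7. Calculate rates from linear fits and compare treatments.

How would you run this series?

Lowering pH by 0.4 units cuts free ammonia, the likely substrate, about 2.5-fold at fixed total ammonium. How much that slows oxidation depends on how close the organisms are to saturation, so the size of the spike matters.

Both treatments receive the same 1 µM, however, so the comparison can be reported at that substrate level. The more basic question is whether labeled product could differ between treatments while oxidation stays the same.

Product accumulates at the oxidation rate multiplied by ammonium's ¹⁵N fraction, and the plan measures that fraction only at the start. Screened lake water still contains bacteria and small grazers that regenerate unlabeled ammonium, and 30 hours may be long enough to replace much of a micromolar pool. Acidification could alter this turnover too. If the fraction averaged 85% of its initial value in ambient water and 75% in acidified water, identical rates would appear to differ by about 12%, exactly the size of effect being sought. Replicates would share the error, and gradual dilution bends a four-point cumulative curve too little to give a reliable warning. Ammonium concentration would not settle it either, because regeneration and consumption can balance while the label falls.

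The series should run with one change. Each month, collect enough filtrate at 0, 10, 20 and 30 hours to measure ammonium's ¹⁵N fraction in both treatments, and calculate each bottle's rate from its time-averaged fraction. A 10–15% difference should count as altered oxidation only if it remains after that correction.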